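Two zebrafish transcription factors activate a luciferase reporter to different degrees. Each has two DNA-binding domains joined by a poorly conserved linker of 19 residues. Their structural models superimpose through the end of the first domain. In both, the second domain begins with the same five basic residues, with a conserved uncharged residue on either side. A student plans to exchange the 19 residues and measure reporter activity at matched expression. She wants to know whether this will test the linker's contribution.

The basic cluster is five residues long in both parents, and both its edges are clear. To see why that settles the design, consider how a chimera is assembled.

Let the donor's cluster contain D residues and the recipient's contain R. Suppose you count back R residues from the cluster's downstream end in each parent and cut there. The recipient supplies its whole cluster. If D exceeds R, the donor segment also carries D − R basic residues, so the assembled run has length R + (D − R) = D. Reporter activity then reflects both a new linker and a longer cluster. In that case you would align the clusters at both ends, put a gap inside the shorter, and cut before each.

Here D − R = 5 − 5 = 0, so no cluster residue travels with the linker. The models also agree on the upstream boundary.

The student should exchange the 19 residues as planned, confirm both junctions by sequencing, and compare with wild type at matched expression. A reproducible difference can be assigned to the linker without extra boundary variants.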